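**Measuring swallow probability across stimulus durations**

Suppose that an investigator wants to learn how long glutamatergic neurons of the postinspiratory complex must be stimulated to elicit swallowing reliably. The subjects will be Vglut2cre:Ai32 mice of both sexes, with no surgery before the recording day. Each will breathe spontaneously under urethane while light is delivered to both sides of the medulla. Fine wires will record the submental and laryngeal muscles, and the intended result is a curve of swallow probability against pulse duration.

The detail that governs the analysis is the Ai32 allele. These animals express ChR2 by inheritance, so expression does not depend on how well an injection took on either side.

That matters because urethane-anesthetized mice with reduced, uneven viral expression at this site can produce an imitation of a swallow. Both muscle groups respond, but the laryngeal muscles peak first and the burst lengthens with the stimulus. Such events have to be reported separately as ambiguous. In virus-free Vglut2cre:Ai32 mice, the conventional division into swallows and graded laryngeal activation holds, and the standard procedure is appropriate.

1. Inject 0.1 cc of water into the mouth and record the resulting swallow. This confirms that both electrodes work and provides a template for that animal.
2. Set each laser to 0.75 mW. Give 25 bilateral pulses at each of 40, 80, 120, 160 and 200 ms, at random respiratory phases so that no duration is tied to one part of the breath.
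3. Score a swallow when the response follows the template, with the submental peak preceding the laryngeal peak. Swallows outlast brief pulses and keep their duration as the pulse lengthens. Do not demand a match in size, since those evoked by light are roughly a third shorter than those evoked by water and may be weaker.
4. Score laryngeal activity that follows the pulse as graded laryngeal activation. It sometimes comes with some submental activity. Record trials without a response as well.
5. For each mouse and duration, divide the number of swallows by 25. Average these probabilities across mice.

There is no need to count transfected cells or add one-sided stimulation to explain variable expression. Plot the curve from the usual scores, and choose the shortest pulse that gives the reliability the project requires.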